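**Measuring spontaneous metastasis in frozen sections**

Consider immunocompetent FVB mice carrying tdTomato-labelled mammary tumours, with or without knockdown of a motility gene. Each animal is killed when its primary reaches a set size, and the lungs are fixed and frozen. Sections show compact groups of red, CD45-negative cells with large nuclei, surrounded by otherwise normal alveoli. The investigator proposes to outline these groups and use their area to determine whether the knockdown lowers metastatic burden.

The proposal is sound. Red, CD45-negative cells are ambiguous in the draining lymph node of an immunocompetent mouse, because follicular dendritic cells there retain tumour-derived tdTomato even without metastasis. Node scoring therefore requires CD21/35 and IgD staining to identify and exclude their networks. Those networks, however, belong to organised B-cell follicles. The present deposits lie in ordinary alveolar lung, which has no such follicles, so conventional scoring applies without the extra stains.

1. Confirm from the recorded weights that the primaries are comparable, and note the days since implantation. Collection at a set size has already reduced the risk of mistaking slow growth for poor spread.
2. Cut sections at regular, well-separated levels, covering the same lobes in every animal. Deposits are unevenly distributed, and one section may miss them.
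3. Counterstain with DAPI and image native tdTomato and CD45 at constant settings. Set the background threshold with lung from a tumour-free mouse, since the tissue is autofluorescent.
4. Conceal the group assignments, then outline intact, nucleated, CD45-negative cells with evenly red cytoplasm. Leave out debris and granular signal in CD45-positive macrophages, as in any fluorescence count.
5. Classify each animal as positive or negative by a criterion written down before scoring.
6. Add the areas across levels and calculate percentage burden as 100 × summed tumour area / summed lung area examined.
7. Compare the groups using one value per mouse, because sections from the same animal are not independent.

The remaining uncertainties are the familiar ones. Widely spaced sections can miss very small deposits, and cells that have lost reporter expression will be overlooked. Additional levels and a neighbouring section stained with haematoxylin and eosin allow both to be checked. The red groups can be read as metastases, and their area used as the investigator intended.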